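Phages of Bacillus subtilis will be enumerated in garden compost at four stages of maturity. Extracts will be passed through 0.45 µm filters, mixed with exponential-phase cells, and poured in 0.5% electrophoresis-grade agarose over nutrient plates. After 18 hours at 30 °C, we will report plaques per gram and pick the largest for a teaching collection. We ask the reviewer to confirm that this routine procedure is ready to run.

Both outputs depend on clearings expanding through a gel, and the one specified is strong. Plaques tend to become smaller and scarcer as a matrix stiffens, probably because the particles are less mobile in it.

I therefore suspect that abundance will be understated, and that phages with naturally small plaques may be missed altogether. The evidence is limited to an E. coli phage, so I can't give the size of any loss in compost isolates.

I recommend a pilot before approval. The purer gelling agent is not automatically better: with the coliphage, 0.3% agarose gives plaques about half as wide as 0.3% agar does, and lower counts, while 0.5–0.75% overlays of either can undercount severalfold. Make 0.3% bacteriological agar over a 1.5% base the starting recipe. Plate one extract in 0.2%, 0.3% and 0.5% agar beside the proposed overlay, in duplicate in three trials, adding 0.15% agarose if jumbo phages are of interest. Identify where the count stops rising as the gel softens, and use one dependable recipe from that plateau for all four compost stages.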